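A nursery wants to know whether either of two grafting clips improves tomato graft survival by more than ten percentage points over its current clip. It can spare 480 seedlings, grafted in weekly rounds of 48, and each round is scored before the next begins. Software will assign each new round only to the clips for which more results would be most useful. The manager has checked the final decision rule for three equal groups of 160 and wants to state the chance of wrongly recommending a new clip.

Quoting the equal-groups figure would probably understate the risk. When allocation follows expected loss, a clip with a lucky start may receive no more seedlings yet still be recommended. An unlucky control may likewise be set aside, flattering both rivals. This explanation is likely but untested, so measure the inflation by simulating the actual procedure.

Give each clip a Beta(1 + survivors, 1 + deaths) posterior. Let P be the probability of the likeliest conclusion about which clips clear the margin. In each round, continue the set of clips whose beta-binomial predicted outcomes raise P most on average.

Confirm that the equal-groups design has enough power and some type I error to spare. Then simulate dropping with identical survival for all clips, always using 480 seedlings. Lengthen the opening, equally allocated stage by 48 at a time until the proportion of runs recommending any new clip meets the error target. Check power again.

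Tune any early-stopping threshold only after fixing that opening stage. Report the error from fresh simulations of the finished design.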